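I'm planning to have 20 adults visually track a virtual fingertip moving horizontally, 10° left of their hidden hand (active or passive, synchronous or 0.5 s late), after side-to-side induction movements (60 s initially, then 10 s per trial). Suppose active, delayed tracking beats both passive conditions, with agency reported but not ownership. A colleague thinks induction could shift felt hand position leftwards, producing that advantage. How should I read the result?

Felt hand position could drift leftwards during induction, so the question is whether that drift could produce your pattern. It would have to be larger after active, delayed movement than after either passive condition, and it would have to improve tracking.

The first requirement is doubtful. All conditions share the same offset and induction time, and recalibration depends strongly on seen and felt movements coinciding. Active movement can help it along, but a 0.5 s delay weakens it considerably. Passive, synchronous movement should produce at least comparable drift, yet it gives worse tracking in your scenario.

The second requirement is harder still to meet. The fingertip is visible, so the eyes already have its position. Good pursuit depends on anticipating its speed and reversals, and a steady shift in felt position supplies neither. Even complete recalibration of the 10° offset would leave the half-second lag untouched. Motor commands do supply that advance information, and a fixed delay preserves their predictive value. They are also what both passive conditions lack.

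Positional drift is therefore an unlikely explanation for the advantage. Read the result as evidence that generating the movement helps people track its visual consequence, even when that consequence is displaced and delayed. In your task, the benefit accompanies reported agency and does not require a feeling of ownership.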